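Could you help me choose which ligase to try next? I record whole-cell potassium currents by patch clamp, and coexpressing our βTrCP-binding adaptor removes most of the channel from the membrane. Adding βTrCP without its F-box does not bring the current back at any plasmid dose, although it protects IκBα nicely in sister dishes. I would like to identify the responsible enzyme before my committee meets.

Recordings like yours can arise even when βTrCP is essential, because that construct sometimes protects one substrate and misses another regardless of dose. Keep your candidate for now. Delete both βTrCP genes, verify all alleles, and reintroduce each alone, since adaptors can favor one paralog. For every line, divide current density without adaptor by current density with it. A drop toward one, reversed by add-back, establishes the requirement. Patch cells expressing a ligase-binding mutant too. It should match wild type in the knockout, unless the mutation also costs it another partner.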